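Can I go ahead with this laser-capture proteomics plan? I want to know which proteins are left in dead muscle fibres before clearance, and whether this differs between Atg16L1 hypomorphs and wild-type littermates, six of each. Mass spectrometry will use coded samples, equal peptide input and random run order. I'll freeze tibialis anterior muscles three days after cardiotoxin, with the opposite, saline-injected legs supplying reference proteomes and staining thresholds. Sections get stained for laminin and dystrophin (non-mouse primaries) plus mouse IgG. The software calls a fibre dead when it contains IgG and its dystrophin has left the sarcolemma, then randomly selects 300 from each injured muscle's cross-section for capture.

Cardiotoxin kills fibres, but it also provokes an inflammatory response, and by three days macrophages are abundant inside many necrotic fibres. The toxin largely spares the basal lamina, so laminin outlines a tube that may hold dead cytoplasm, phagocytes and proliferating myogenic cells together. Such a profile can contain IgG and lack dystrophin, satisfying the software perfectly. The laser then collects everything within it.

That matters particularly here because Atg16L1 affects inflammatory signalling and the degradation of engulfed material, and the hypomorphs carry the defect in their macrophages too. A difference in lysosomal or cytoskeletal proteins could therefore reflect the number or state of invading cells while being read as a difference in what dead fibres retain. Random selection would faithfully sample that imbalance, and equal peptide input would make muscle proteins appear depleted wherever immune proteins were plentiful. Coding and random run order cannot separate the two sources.

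There is also a more basic question: is every selected fibre dead? IgG records a breach in the membrane, which a fibre may reseal. Calcium entering through that breach could disturb dystrophin too, so the second marker is not independent confirmation. Saline legs cannot show how mutant membranes respond to toxin.

Reasoning takes me only as far as that doubt. Limited experimental evidence adds that, three days after cardiotoxin, Atg16L1 hypomorphs can have large areas of normal-looking fibres with internal IgG and displaced dystrophin, which seem to survive. Your mutant sample could therefore contain a great deal of living muscle.

Change the selection rule before going ahead. Using a nuclear stain and neighbouring H&E sections, scored blind, take your 300 only from IgG-positive fibres with abnormal size or shape and infiltrating cells around or within them. Class normal-looking, uninfiltrated ones with peripheral nuclei as leaky and leave them out. Keep the laser clear of visible nuclei to reduce immune protein. To check the distinction, examine about three additional mice per genotype at day six, when surviving regions should hold full-sized, IgG-negative fibres with peripheral nuclei.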